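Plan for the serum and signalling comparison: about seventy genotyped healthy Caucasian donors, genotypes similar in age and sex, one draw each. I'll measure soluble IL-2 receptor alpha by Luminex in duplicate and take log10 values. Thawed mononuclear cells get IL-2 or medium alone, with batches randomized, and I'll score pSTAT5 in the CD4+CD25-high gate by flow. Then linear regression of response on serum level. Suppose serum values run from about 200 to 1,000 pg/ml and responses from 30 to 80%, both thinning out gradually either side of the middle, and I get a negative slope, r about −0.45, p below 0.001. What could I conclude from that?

A CD4+CD25-high cell leaves its donor's plasma during separation, is washed, frozen, thawed and washed again, and then meets IL-2 in assay medium. Within minutes, its receptors activate JAK kinases and STAT5 is phosphorylated. Its response therefore reflects the receptors and signalling machinery it has retained, since the donor's soluble receptor is long gone. Even at 1,000 pg/ml, roughly 25 to 40 pM, that receptor would bind under 1% of the IL-2, given a dissociation constant near 10 nM. Direct capture in the tube cannot explain the slope.

The cell might instead be reporting the stress of thawing or waiting. To create this correlation, however, damage would have to track the donor's serum level. Serum is measured separately, batches are randomized, and responses of 30 to 80% show functioning cells without crowding at a floor or ceiling. Uneven handling would more probably weaken a real relationship than invent one. The gradual spread of both variables also argues against a few outliers or two separate clusters driving the fit.

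The cell does retain some of its history. Genotype or low-grade immune activation could both increase shedding and alter responsiveness, or change the mix of regulatory and activated cells in the gate. These are plausible explanations for an association, and they limit causal claims without making the association false. Adding genotype to the regression would show whether the slope persists within genotypes.

The supported conclusion is that, among these healthy donors, higher serum soluble IL-2 receptor alpha is associated with a smaller fraction of CD4+CD25-high cells responding to IL-2 ex vivo. The relationship is moderate, accounting for about 20% of the variance, with a rough 95% interval for r of −0.24 to −0.62. It does not establish that soluble receptor causes the reduced response or that suppressive function is impaired.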